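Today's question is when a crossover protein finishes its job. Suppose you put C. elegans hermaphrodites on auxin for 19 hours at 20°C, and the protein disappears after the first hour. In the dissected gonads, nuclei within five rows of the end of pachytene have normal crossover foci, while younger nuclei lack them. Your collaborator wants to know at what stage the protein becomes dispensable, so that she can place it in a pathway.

Her answer depends on where the nuclei at that boundary were 18 hours ago, when the protein vanished. Many of you will assume a row per hour and say row 23, in early pachytene. But that familiar figure is an average over movement from meiotic entry onward. The local speed drops from roughly 1.2 rows per hour early on to 0.79 in mid-pachytene and 0.57 in late pachytene.

So let's rewind one region at a time. Call the end of pachytene, where rows narrow to two nuclei, zero. Late pachytene reaches back to row 12, and mid-pachytene to row 20. Going from row 5 back to row 12 uses 7 ÷ 0.57, or 12.3 hours. That leaves 5.7 hours, which at 0.79 buys another 4.5 rows. Our nuclei were near row 16 or 17. The protein is needed well into mid-pachytene, and the shortcut would have had it finishing too early in her pathway.

Next, express that position as a stage. Count pachytene rows in age-matched worms at both ends of the treatment, because the region grows. If the lengths were 42 and 58 rows, you would report about 60 and 70 percent of the way through, giving both.

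Before she builds on this, test the speeds. They are approximate, they were obtained without auxin, and losing a meiotic protein could change them. Photoconvert about three rows of Dendra2-tagged H2B at 405 nm, return the animals to auxin, and find the red band about ten hours later. Divide the distance its center moved by the time. Do that in five or more gonads for each region, with biological replicates. Failing that, repeat the depletion a few hours shorter and longer, and see whether the inferred position holds.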